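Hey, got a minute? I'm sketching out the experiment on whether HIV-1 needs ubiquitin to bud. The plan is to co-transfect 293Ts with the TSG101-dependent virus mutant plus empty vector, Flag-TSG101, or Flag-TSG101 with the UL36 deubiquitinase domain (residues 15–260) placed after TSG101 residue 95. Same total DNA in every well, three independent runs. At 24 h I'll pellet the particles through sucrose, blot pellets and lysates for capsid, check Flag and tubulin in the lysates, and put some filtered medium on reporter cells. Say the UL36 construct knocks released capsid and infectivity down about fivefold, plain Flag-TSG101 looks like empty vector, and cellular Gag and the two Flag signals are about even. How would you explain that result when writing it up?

Let's draw TSG101 and mark where the insert goes. Roughly the first 145 residues form the UEV domain, which binds both ubiquitin and the PTAP motif in Gag p6. Residue 95 is inside that fold, and Met95 itself contributes to the PTAP-binding site. We are putting 246 residues into the very surface that recruits TSG101 to the virus.

Could that alone cost us fivefold? An enzyme on a terminal linker might well be tolerated, but this insertion will probably destroy Gag binding. Meanwhile, the downstream regions that assemble ESCRT-I remain intact. The overexpressed fusion can therefore compete for VPS28, VPS37 and MVB12, and displaced endogenous TSG101 tends to be degraded. We end up with complexes that Gag cannot recruit, and our TSG101-dependent mutant has little backup. That could readily explain the entire drop without any ubiquitin being removed.

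Do our controls separate these explanations? Plain Flag-TSG101 shows that this dose of normal protein is tolerated, but its UEV is intact. Equal Flag signals tell us about abundance, not folding, and equal cellular Gag argues against a production defect. Infectivity falling in step with capsid simply fits fewer particles. Both mechanisms predict all of this.

So we can write that the insertion construct inhibits particle release about fivefold, most likely as a dominant-negative TSG101 with a disrupted UEV domain. Deubiquitination might contribute, but we cannot conclude that budding needs ubiquitin. To test that, we should move UL36 to the N terminus of intact TSG101 on a flexible linker, build a matched catalytic cysteine mutant, and confirm that both bind PTAP and that only the active one removes ubiquitin. Inhibition by the active fusion alone would support a ubiquitin requirement. With the current insertion, we should expect the catalytically dead version to inhibit too.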